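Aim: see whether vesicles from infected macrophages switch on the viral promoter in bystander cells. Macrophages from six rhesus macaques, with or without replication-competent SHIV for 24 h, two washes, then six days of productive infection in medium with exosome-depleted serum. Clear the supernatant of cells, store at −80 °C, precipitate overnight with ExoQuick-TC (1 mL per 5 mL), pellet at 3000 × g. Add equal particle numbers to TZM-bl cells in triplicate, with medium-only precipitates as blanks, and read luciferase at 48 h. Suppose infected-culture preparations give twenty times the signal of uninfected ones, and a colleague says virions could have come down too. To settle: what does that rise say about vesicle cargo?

Six days of productive infection will release fresh virions, whatever the early washes removed. At roughly 100–130 nm, they precipitate with vesicles in ExoQuick and remain infectious after freezing. TZM-bl cells carry CD4, CCR5 and CXCR4, and incoming virus makes Tat, which drives their luciferase. Infection alone could easily give twentyfold at 48 hours. Matching particle numbers and running medium blanks cannot exclude this, since only the infected preparations contain virus.

I need to separate vesicles from virions on an iodixanol gradient, track p27, and repeat with reverse transcriptase and entry inhibitors, confirming that they silence a virus-only control. The present rise most likely reflects carried-over SHIV and establishes nothing about vesicle cargo.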